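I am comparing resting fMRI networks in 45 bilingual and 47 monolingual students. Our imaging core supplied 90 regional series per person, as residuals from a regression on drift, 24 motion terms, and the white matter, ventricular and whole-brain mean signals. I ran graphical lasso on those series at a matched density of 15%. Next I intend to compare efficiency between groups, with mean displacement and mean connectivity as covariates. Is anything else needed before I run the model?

A hasty review would wrongly send these graphs back for more motion cleanup. Graphical lasso at about 5–25% density does track motion when the global signal remains in the regional series, even if that signal is added as a node. Your core, however, already regressed out the whole-brain mean before you fitted anything, which is the step that helps. Go ahead with efficiency ~ group + mean displacement + mean connectivity. As usual, report any remaining motion association and state that global regression was used, since it can alter group differences.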